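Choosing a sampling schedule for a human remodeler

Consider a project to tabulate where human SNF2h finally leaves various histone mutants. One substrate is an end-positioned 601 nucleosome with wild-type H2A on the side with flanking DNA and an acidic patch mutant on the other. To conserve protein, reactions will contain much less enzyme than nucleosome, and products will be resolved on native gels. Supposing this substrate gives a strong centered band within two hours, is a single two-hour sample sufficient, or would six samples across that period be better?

Neither schedule establishes a final position. Scarce enzyme prolongs intermediates, so even six samples can show a plateau in an unfinished reaction. Excess SNF2h carries this kind of nucleosome through the center and off the far end, in both 601 orientations.

With one Drosophila ACF preparation at limiting concentration, onward movement takes overnight to days to show. A similar delay is not established for limiting SNF2h, so treat it as a risk and check as follows.

1. Run an ordinary time course with enzyme in excess. The ACF recipe of 100 nM enzyme, 40 nM nucleosomes and 2 mM ATP is a starting point. Include early samples so that you can see a centered band both form and fade. This costs protein but is the quickest way to expose a second phase.

2. Leave a reaction at your usual enzyme level at room temperature, and sample it at about 17 hours.

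3. Carry no-ATP and wild-type controls through the whole incubation, since an aging mixture could also shift bands. If the no-ATP band drifts, or wild-type nucleosomes lose centering or fall apart, fix stability before reading late lanes.

4. Continue to about 90 hours only if the excess and overnight results disagree, bands are still changing or excess enzyme is unavailable. Do not assume that even this sample is complete.

5. If the table must say which end the octamer approaches, map it by H2B(S53C) cross-linking. Gel mobility cannot distinguish the ends.

If both the excess and overnight reactions stay centered, keep the short assay. If only the asymmetric substrate moves on, and only with ATP, enter centering in the table as an intermediate.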